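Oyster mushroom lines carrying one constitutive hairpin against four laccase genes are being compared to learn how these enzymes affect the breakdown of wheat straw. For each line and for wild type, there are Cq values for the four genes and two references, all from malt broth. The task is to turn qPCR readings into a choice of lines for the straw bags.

A transcript's steady level is its production rate divided by its decay rate. RNAi speeds decay, but production depends on the surroundings and possibly on sibling genes. The line-to-wild-type ratio can therefore be below one in broth yet above one on straw.

With doubling each cycle, normalized abundance is proportional to 2^(−ΔCq), where ΔCq is target minus mean reference Cq. The ratio is thus 2^(−[line ΔCq − wild-type ΔCq]). Nothing here cancels the dependence on conditions. Measure both terms on straw at matching ages, and choose lines with all four ratios low.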